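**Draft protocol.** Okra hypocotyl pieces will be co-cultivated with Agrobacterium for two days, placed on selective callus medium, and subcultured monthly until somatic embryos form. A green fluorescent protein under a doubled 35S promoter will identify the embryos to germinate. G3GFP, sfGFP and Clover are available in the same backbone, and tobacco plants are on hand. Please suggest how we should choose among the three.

**Comments.** The label must remain readable while unorganised cells become an embryo. It is tempting to choose in whichever tissue gives the earliest answer, but proteins that tie in an early test can separate as development proceeds.

Choosing in tobacco or okra callus could therefore commit you to a reporter that is faint just when you need it. Good embryos would be rejected, and the transformation method would look inefficient.

This divergence occurs in cotton, which belongs to the same family. All three of your greens are strong in its callus, but only sfGFP and Clover remain so in four-month embryos, where G3GFP is pale. Their brightness shows that doubled 35S can work at that stage. The cause is unknown and G3GFP serves well in other crops, so okra needs its own test.

1. Use tobacco only to establish that each plasmid gives fluorescence.
2. Regenerate several independent okra lines with sfGFP, Clover and empty vector, adding G3GFP only as a candidate.
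3. Photograph callus, stage-matched embryos and regenerated organs at identical settings, and subtract the empty-vector background.
4. Suspect the variant if it declines relative to the others across lines. Examine the promoter or tissue if all decline.
5. Check dim material by PCR and western blot.
6. Adopt a variant that stays bright after differentiation.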